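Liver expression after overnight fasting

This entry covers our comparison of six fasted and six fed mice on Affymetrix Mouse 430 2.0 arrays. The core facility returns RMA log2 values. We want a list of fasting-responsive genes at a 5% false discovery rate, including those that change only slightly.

Most people would run t-tests straight away. However, RMA can leave intensity-dependent skew, especially when regulation runs mainly one way, and that skew can supply most of the modest hits.

1. Plot fasted minus fed means (M) against their average (A), with a lowess curve. Ordinary scatter plots hide bends. If it follows zero, and individual arrays do too in step 4, test uncorrected values.
2. Remove controls, leaving N probe sets. Rank within arrays and drop the (N − 5000)/4 with the highest rank variance across arrays. Do four rounds, re-ranking each time, because responders displace unchanged genes.
3. Average each probe set across arrays, trimming 25% from each end, for an outlier-resistant reference r.
4. For each array x, plot x − r against A = (x + r)/2. Fit lowess f, span 0.25, to the 5,000 survivors only, to protect real regulation.
5. Subtract interpolated f(A) from every value. Confirm flatter plots and lower replicate variance, then test.

This requires many unchanged genes at all intensities. Hits that vanish are suspect, though not proven false.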